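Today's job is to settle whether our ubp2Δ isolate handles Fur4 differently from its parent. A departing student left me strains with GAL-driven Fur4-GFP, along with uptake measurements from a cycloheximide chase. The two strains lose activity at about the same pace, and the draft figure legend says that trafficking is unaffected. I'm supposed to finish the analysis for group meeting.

Signing off on "unaffected" would dismiss recycling using an assay that suppresses it. Cycloheximide keeps internalized Fur4 from resurfacing, so these curves suggest only that internalization is roughly normal. I'll confirm that block in starved, refed vps37Δ cells. Then I'll induce our pair for 90 minutes, repress with glucose for 20, and follow uptake for two hours after either 40 µg/ml uracil or cycloheximide. If the mutant lags in uracil while its semilog slope matches the parent's in the drug, I'll favor increased recycling, cautiously, since the triggers differ.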